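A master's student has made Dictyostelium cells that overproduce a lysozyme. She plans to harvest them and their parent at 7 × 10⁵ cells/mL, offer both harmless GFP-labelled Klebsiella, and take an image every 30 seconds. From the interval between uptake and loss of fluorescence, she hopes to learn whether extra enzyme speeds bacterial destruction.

**Why might she miss a real effect?**
The parent already finishes in 3–5 minutes, just six to ten frames, which is hard to beat visibly.

**What should she change?**
She should grow both lines to the same density within 2–5 × 10⁶/mL. This can stretch the control's fluorescence half-life to around 17 minutes, making acceleration detectable.

**How should she pick that density?**
Because the effect may vary between strains, she should first test the parent alone, choosing the lowest density giving a 15–20 minute median with normal movement and feeding.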